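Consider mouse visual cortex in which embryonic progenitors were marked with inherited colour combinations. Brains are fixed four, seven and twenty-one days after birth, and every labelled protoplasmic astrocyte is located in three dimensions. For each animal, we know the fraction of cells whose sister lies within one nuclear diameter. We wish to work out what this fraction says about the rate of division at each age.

Taking this fraction as proportional to division would greatly overstate proliferation at three weeks. Among N cells dividing at rate b per cell, pairs form at rate bN. If P pairs each separate at rate s, then approximately dP/dt = bN − sP. When b and s both approach zero, P and N stop changing, so the fraction 2P/N persists without new divisions. Expect roughly 20% at all three ages. Slowing is inferred from fixed tissue, so check sister spacing 24 and 48 hours after EdU, and assess division independently from EdU incorporation.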